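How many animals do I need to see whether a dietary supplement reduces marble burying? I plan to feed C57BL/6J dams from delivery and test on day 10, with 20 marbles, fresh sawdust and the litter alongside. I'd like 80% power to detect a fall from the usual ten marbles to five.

**Best answer:** Your calculation starts from a value established in other animals, and imported values make new subjects seem more like the old ones than they are. Polymer chemists meet this when they apply pure poly(lactic acid)'s crystal-form rule to a plasticized blend and overstate its crystallinity.

Your ten belongs to nonlactating mice tested alone. These dams bury about one with pups present, whatever the cage, so no sample size will reveal a five-marble fall.

Test each dam after 30 minutes alone, with her litter kept warm in another room. Pilot untreated dams with and without pups to see how much room that creates, then use about 16 × (SD / expected difference)² per group. Base the expected difference on dams too, since repeated low-dose citalopram, for example, can suppress their burying without affecting females that have never given birth.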